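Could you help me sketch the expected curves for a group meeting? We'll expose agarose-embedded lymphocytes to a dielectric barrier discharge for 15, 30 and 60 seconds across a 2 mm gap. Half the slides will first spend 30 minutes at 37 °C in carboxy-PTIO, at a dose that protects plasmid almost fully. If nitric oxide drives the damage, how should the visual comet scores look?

The sketch depends on what happens during that half hour, when a compound chosen for its effect on a bare molecule sits with living cells. Cells have metabolism, membranes and enzymes that an additive can disturb, so the outcome you are measuring may develop before the intended treatment begins.

Your buffer curve should climb with exposure. The scavenger curve could lie below it, but could also lie above it at short times, even if nitric oxide matters greatly. With your first point at 15 seconds, you might simply call that a failure to protect.

Draw two possibilities, then. One starts at the normal baseline and rises gently, indicating protection. The other starts high and stays flat, indicating damage from the reagent. Under your incubation conditions, carboxy-PTIO can hold lymphocytes at around 60% damage with or without plasma. That size rests on one laboratory's experience, and results in other cells differ, so you need to see which curve is yours.

Add zero-second slides for scavenger, vehicle and buffer, embedded and incubated exactly like the rest, plus a positive control. Score those first. If the scavenger slides are high, seek a lower dose or shorter incubation that spares cells and still protects plasmid, or change scavenger. Until that starting point is clean, present nitric oxide's role in cells as undetermined.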